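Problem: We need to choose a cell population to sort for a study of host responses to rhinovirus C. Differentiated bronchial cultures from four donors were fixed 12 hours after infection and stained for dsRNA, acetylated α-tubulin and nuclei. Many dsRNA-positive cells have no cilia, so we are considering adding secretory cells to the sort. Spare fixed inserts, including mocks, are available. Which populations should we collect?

Stain the spare inserts for FOXJ1, alongside dsRNA, tubulin and nuclei, before choosing. By 12 hours, infected ciliated cells can lose apical tubulin while keeping this ciliated-lineage transcription factor. Your apparent secretory targets may therefore be ciliated cells, and you could end up profiling the wrong population.

Set the FOXJ1 threshold on each donor's mocks, then trace every dsRNA signal to its nucleus through full-depth stacks. Call FOXJ1-positive cells ciliated regardless of tufts, and note separately whether tubulin is apical, dispersed or absent. Include clearly tufted FOXJ1-negative cells with a flag. For each donor, divide ciliated infected cells by all scorable infected cells.

Consider secretory cells as targets only if a substantial group lacks both markers, and confirm them with a secretory marker. Avoid gating on tubulin or CDHR3, since infection alters both.

Support for this is limited and laboratories disagree, so check your own material. Tuftless FOXJ1-positive cells should be more frequent among infected cells than among neighbors or mocks. If they are not, they may simply be immature.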